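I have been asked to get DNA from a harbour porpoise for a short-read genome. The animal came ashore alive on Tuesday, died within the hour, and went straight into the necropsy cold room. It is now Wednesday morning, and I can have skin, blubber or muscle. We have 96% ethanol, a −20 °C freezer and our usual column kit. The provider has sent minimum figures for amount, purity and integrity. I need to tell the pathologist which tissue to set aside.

Most people would ask for skin, since it usually gives the most DNA and the cleanest extract. Is there any reason for me to do otherwise?

There would be if the carcass had mummified on the shore. Dried skin can yield plenty of DNA in short pieces, probably because of sun and weather. For long fragments, I would then freeze a generous supply of deep muscle without ethanol. Results on that differ between labs, so I would compare both tissues myself.

But this porpoise died yesterday and has been chilled ever since. Its skin has had no time to weather, so skin is the right request.

I will put thin strips in 96% ethanol, digest a piece overnight, and extract with the usual kit. A bag of muscle can go in the freezer as a routine spare. Then I will measure concentration and absorbance ratios, and check fragment length by electrophoresis, which concentration cannot replace. If the extract meets each of the provider's three requirements, I will send it.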